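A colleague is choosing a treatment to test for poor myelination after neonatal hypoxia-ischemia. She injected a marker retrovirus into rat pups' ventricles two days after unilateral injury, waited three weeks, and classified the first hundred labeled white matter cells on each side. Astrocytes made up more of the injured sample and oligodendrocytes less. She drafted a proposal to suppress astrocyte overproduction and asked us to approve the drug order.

The order should wait, because stopping at a hundred cells hides the totals. The injured side probably holds fewer labeled cells, since the insult kills the dividing progenitors this virus infects even as stem cells expand. She should count all labeled cells in matched white matter samples and calculate R, injured divided by contralateral. The ratio of labeled astrocyte numbers is R × (injured fraction / contralateral fraction). Unless that exceeds one, these slides show no astrocyte excess, and protecting or replacing oligodendrocyte progenitors may be the better aim.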